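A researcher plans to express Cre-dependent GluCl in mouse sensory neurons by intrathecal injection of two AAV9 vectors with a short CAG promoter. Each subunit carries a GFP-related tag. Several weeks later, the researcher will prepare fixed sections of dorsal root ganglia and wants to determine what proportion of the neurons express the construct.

**Why might a simple anti-GFP count fall short?**

In Nav1.8-Cre mice, this vector pair stains weakly, making neurons hard to classify even though the channels function. Scarce protein and poor detection are both possible explanations, and neither is established. With other Cre lines or staining protocols, it is something to check for.

**How should the researcher decide whether the staining is usable?**

Stain injected Cre-positive and uninjected tissue, image identically and plot each neuron's intensity, keeping adjacent sections RNase-free. Use antibodies if positives form their own group, the rest resemble uninjected neurons, and the count hardly depends on the threshold. This tests countability without revealing why a stain fails.

**What should be done if the groups overlap?**

Run RNAscope on the saved sections with an eGFP probe. Count neurons exceeding the mean plus two standard deviations of negative-control probe background. As with antibodies, score injected Cre-negative mice for leak, expecting under a tenth of their neurons by RNAscope. Since the probe detects either subunit and channels require both, report the percentage positive for tag mRNA.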